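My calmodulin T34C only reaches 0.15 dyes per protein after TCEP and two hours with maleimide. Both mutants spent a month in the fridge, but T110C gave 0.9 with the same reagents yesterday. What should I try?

My best bet is that T34C oxidized in the fridge and the TCEP step didn't fully recover it. The site normally labels well, and mutants can oxidize at different rates. Run a nonreducing gel of untreated, TCEP-treated and DTT-treated aliquots, and do an Ellman's assay after removing all reductant.

1. A persistent dimer means incomplete reduction. Some engineered cysteine dimers resist TCEP but open with DTT, so let the gel decide. Treat with fresh 10 mM DTT for 30 to 60 minutes at room temperature and confirm monomer, then desalt twice, since leftover DTT consumes maleimide.
2. A monomer with little free thiol suggests irreversible oxidation. Intact mass would show an extra 32 or 48 Da and also confirm the mutation. Use a frozen aliquot or fresh prep.
3. About one thiol per protein points to the reaction. Dye stock can hydrolyze overnight if wet, and TCEP also consumes maleimide, so use fresh dye and remove the reductant. If labeling stays low, compare 1 mM calcium with 1 mM EDTA, since conformation can affect access.

For the next attempt, label 50 to 100 µM protein immediately after desalting into degassed HEPES at pH 7.2. Add fivefold excess dye from anhydrous DMSO for two hours, with T110C alongside as a control. Don't force it with more dye overnight, which can label lysines and still give a probe that binds. Peptide mapping can confirm the site.

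Check the protein concentration by BCA against your T110C too. Calmodulin has no tryptophan, so a little nucleic acid or contaminating protein inflates A280 and makes good labeling look poor.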